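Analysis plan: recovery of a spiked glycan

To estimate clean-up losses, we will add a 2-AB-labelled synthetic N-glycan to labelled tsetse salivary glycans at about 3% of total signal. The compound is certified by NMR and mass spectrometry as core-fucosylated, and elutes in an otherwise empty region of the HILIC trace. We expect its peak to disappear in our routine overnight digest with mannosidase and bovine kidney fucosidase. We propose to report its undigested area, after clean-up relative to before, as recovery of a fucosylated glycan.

Recovery will be reported as proposed. Disappearance in this enzyme mixture is misleading when it is the sole evidence for fucose in a minor unknown, because fucose-free salivary glycans ending in GlcNAc can disappear as well. The spike, however, has a certified structure, is resolved from native peaks and is measured undigested. Its identity owes nothing to the digest, so it requires no additional enzyme or mass check. We will divide its area after clean-up by its area beforehand, for equivalent injections, and multiply by 100.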